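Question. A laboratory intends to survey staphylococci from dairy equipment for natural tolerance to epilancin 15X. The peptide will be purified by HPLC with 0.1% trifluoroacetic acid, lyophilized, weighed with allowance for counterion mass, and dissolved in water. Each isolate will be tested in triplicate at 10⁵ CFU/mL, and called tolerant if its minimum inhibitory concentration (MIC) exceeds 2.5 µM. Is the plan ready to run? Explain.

Model answer. The plan treats an ion acquired during purification purely as extra weight. Arithmetic can correct the amount of compound delivered, but the ion remains in the sample, along with any influence it has on activity. Replicates all share that influence, and a fixed cutoff turns it into misclassification.

Here the ion is trifluoroacetate, paired with the peptide's basic residues. It is known to raise epilancin 15X MICs markedly at concentrations that do not themselves affect growth, although the mechanism is unexplained. Susceptible isolates could cross the cutoff, inflating the apparent frequency of tolerance.

The plan is therefore not ready until it includes removal of the trifluoroacetate. The dried peptide should be dissolved in 2 mM HCl at about 3 mL per mg, frozen and lyophilized overnight, at least three times over. The resulting chloride salt can then be dissolved in sterile water. Its concentration must be measured afresh before any isolate is tested, because the salt mass changes and some peptide is lost.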